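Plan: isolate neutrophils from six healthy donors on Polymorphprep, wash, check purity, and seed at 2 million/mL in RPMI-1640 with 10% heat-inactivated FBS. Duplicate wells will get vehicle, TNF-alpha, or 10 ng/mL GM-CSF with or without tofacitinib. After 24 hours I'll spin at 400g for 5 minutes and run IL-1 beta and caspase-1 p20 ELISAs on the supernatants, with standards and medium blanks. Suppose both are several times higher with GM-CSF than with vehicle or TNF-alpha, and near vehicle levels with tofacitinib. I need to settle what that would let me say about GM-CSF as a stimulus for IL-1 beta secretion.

GM-CSF delays neutrophil apoptosis, and tofacitinib should remove that protection, so the wells will differ in live cell number by 24 hours. Could survival alone explain the result? Untreated neutrophils mostly remain viable through the first several hours and die progressively thereafter. Summed over the day, GM-CSF would give roughly less than twice the live-cell time, too little for a several-fold rise. Leakage from dying cells would, if anything, favour the vehicle and tofacitinib wells, working against the observed difference.

The result would therefore support GM-CSF as a stimulus for IL-1 beta secretion from these neutrophil preparations, with no second stimulus added, and as a stronger one than TNF-alpha at the doses tested. The parallel rise in p20 is consistent with caspase-1 activation and processing of pro-IL-1 beta. Return to vehicle levels with tofacitinib indicates dependence on JAK signalling, as expected for a receptor that uses JAK2. I'll average the duplicates, compare conditions within donors with n = 6, and report purity alongside the concentrations.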